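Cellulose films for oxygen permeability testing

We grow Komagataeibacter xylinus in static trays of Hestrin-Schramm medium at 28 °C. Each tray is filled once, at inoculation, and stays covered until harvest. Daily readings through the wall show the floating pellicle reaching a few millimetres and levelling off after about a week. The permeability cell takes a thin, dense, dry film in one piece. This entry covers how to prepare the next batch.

1. Check whether liquid will be added over the pellicle. When cultures are fed from above to build thickness, even 1 mm a day can submerge the floating mat, and a new, unbonded sheet forms over it. Those cultures need their first pellicle anchored in steel mesh with roughly 1 mm openings. These trays are filled only once, so ordinary static culture is right.

2. Inoculate the usual trays without mesh. It would serve no purpose here, and peeling would leave some cellulose behind.

3. Keep the trays level and still under breathable covers, because cellulose forms where the medium meets the air.

4. Harvest when the readings level off at about a week. This stall is normal in unfed culture, and waiting adds little.

5. Wash each pellicle thoroughly, since leftover cells and medium would become part of the test film.

6. Dry it flat and inspect it for pinholes, which would inflate the permeability reading. Unfed culture gives the thin, dense material that the cell requires.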